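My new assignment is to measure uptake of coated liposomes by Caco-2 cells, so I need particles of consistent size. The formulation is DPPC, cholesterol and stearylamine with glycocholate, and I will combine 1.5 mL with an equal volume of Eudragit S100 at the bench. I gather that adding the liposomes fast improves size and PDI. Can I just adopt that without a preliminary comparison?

My size and PDI readings will reflect what forms as positive vesicles meet negative polymer, and rapid entry lowers both. Slow feeds merely match each other, masking that benefit. This is established for my formulation and scale, so I can skip the comparison, though I can't promise how large the gain will be. Only persistent aggregation would send me to a polymer series, running both down and up, as too little makes clumps and more isn't automatically better. For the uptake work, I'll inject over six seconds, at 250 µL/s, into rapidly stirred excess S100.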